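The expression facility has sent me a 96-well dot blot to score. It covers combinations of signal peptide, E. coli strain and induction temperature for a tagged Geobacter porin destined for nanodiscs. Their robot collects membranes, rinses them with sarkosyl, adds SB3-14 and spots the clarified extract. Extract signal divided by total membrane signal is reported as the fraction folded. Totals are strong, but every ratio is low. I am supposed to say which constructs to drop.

I cannot drop any yet. Every well received sarkosyl, which can stop a porin dissolving in a detergent that would otherwise extract it. The ratio may be reporting that shared rinse. This does not happen to all porins, so I will request paired wells from fresh total membranes, rinsed and unrinsed, extracted with 1% SB3-14 or 5% Elugent. We will spot equivalent amounts of rinse, extract and residue. If unrinsed wells recover more, I will rank those and check folding after purification. Any TEV cleavage needs its own test, as SB3-14 can block it.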